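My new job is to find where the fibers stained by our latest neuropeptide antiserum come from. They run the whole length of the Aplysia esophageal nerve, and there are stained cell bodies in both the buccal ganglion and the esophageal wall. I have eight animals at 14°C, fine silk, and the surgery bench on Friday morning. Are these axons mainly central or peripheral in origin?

My first thought is to tie the nerve on Friday and look for dammed-up peptide on Saturday. But transport speed only tells me how quickly cargo moves, and a visible pileup is not assured. I should be looking for the severed portions of the axons to go pale. That probably depends on degeneration, so Saturday could show nothing and Sunday could be ambiguous.

I will therefore fix on Monday morning, at 72 hours. I will tie the left nerve hard, halfway from the ganglion to its first branches, and leave the right alone. Both will stay attached to the ganglion through staining, so I can tell a real decrease from an increase across the knot.

If the ganglion side is paler than the right nerve, the cell bodies are mostly peripheral. If the gut side is paler, they are mostly central. The other segment may look entirely ordinary.

Three days is not established for my peptide, so I will hold two animals longer. Then I will check the source with several biocytin backfills and immunostaining.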